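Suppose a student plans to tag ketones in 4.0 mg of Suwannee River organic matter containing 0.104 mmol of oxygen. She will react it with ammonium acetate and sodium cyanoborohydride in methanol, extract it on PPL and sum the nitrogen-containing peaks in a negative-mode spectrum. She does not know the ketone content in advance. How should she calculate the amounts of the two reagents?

A hasty calculation would add a large safety margin and blame any weak signal on too little reagent. Consider how the signal arises. A ketone must react, its product must survive extraction, and that product must be detected:

Signal = ketone amount × fraction converted × fraction recovered × response.

More reagent guarantees more signal only if none of these factors falls. In this material their product does fall, by as much as roughly half when both reagents rise fivefold above the standard dose. Which factor is responsible is unknown, and the signal alone cannot separate them. A low reading therefore fits either too little reagent or too much.

The dose must be chosen by recovered signal, and 10 and 2 equivalents per oxygen beat fivefold lower or higher amounts:

Ammonium acetate = 10 × 0.104 mmol × 77.08 mg/mmol = 80.2 mg.

Sodium cyanoborohydride = 2 × 0.104 mmol × 62.84 mg/mmol = 13.1 mg.

She should split the sample and these amounts between two standard 2.0 mg reactions. On any new material, she should compare 2/0.4, 10/2 and 50/10 against reagent-free controls once before adding more.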